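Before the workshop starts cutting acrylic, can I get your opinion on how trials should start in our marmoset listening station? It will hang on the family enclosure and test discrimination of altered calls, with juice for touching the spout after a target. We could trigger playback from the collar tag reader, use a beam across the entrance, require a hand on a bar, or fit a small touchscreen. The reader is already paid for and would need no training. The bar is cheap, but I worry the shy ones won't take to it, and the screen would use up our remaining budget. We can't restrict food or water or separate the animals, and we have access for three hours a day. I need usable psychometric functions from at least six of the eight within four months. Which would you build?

I'd build the bar, and use the tag reader to identify who is holding it. A hold tells you that the animal is ready and puts its head in a repeatable place. A reader or beam also fires for animals just passing through, and those unanswered targets flatten your psychometric functions. Dropping very brief visits afterwards is only a partial fix, since leaving quickly can itself be a response to the call. Shy animals will probably accept a fixed, touch-sensitive bar that feels like part of the perch.

I'd start like this:

1. Make a one-animal alcove with clear or mesh sides and a second exit. Place the spout so that reaching it means releasing the bar, and check that the reader ignores neighbours.
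2. In week one, give about 0.1 ml of juice for spout touches. Try several flavours, since preference matters without restriction.
3. In weeks two and three, reward bar contact followed by a spout touch, lengthening the hold to a variable 1 to 3 seconds.
4. Over the next month, repeat the standard call during the hold and reward responses within about 2 seconds of an obviously altered one. Include 25% catch trials, with a 3 to 5 second timeout for false alarms.
5. Once d′ exceeds 1.5 for three sessions, introduce six or seven levels, keeping some easy. Aim for 50 trials per level, which takes about three weeks at 30 trials a day.

Monopolising is as big a risk as shyness, so cap each animal's rewards per bout by tag. If fewer than six are holding by week four, switch the reluctant ones to a beam at the listening position that must stay broken for a second. Cut the holes for that now. If they are being chased off, spend the screen money on a second station. I'd only buy the screen if you later need several response choices.

Before cutting, hang a cheap mock-up for a few days to see how they sit and whether two can squeeze in.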